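Multiplex bead assays are meant to measure many antibodies in one drop of serum, using beads coated with different target proteins. Over weeks in the refrigerator, however, some beads begin reading high and others low. Their coatings are probably deteriorating, so an apparent difference between patients may reflect the age of the reagent.

Drug researchers face something similar when tracing a radioactive medicine through plasma. A delicate metabolite can disappear during a long extraction, probably decaying into a relative that keeps the label. The radioactivity adds up, and the metabolite seems never to have circulated. In each case, time spent in the laboratory gets mistaken for biology.

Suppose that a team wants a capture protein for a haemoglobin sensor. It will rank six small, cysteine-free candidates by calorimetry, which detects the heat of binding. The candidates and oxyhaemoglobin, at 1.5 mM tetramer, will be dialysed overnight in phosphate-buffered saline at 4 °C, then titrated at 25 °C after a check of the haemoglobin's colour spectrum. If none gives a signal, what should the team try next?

Here again, an unstable ingredient sits for hours before anyone measures it, so its original form may be underrepresented. Oxyhaemoglobin slowly turns its oxygen into superoxide and peroxide, which probably spoil the surfaces needed for binding. Like the bead coating, it ages in the cold. Like the radioactivity count, its spectrum follows something that can survive, in this case the pigment. Six useful candidates could be thrown away.

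The next experiment should therefore change the preparation, because millimolar oxyhaemoglobin kept overnight without a reducing agent can give a false negative. The evidence is limited to one receptor system, but the precaution is cheap. The team should dialyse fresh proteins with fresh 1 mM β-mercaptoethanol and repeat, including a known binder. Alternatively, it can exchange buffers quickly by gel filtration and promptly inject 600–800 μM candidate into 20–40 μM haemoglobin, subtracting the heat of injecting candidate into buffer alone.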